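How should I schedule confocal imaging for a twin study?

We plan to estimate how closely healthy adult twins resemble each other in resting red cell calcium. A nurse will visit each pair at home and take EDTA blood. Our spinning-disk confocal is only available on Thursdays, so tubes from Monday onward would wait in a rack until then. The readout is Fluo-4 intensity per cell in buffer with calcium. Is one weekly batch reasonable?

Your intensities will come from pairs of tubes that share a waiting time as well as a family. Healthy human blood left on the bench in EDTA or heparin gains resting Fluo-4 signal within three days, so twins could look alike partly because their samples aged together. Confocal optics won't remove that. Whether the gain is mostly calcium or a change in dye loading or retention is an open question.

Have the nurse fill citrate-phosphate-dextrose-adenine (CPDA) tubes completely and keep them at 4°C from the doorstep onward. Schedule visits no more than 72 hours before imaging.

Different labs get different results here, so rehearse first. Keep a few volunteers' CPDA and heparin tubes at both 4°C and 22°C from Monday, agitating now and then. On Thursday, take fresh heparin blood from the same people and stain and image everything alike. Look for little extra hemolysis, and for signal shifts and scatter that are minor beside person-to-person differences. If refrigerated CPDA delivers that, use it and keep your weekly batch.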